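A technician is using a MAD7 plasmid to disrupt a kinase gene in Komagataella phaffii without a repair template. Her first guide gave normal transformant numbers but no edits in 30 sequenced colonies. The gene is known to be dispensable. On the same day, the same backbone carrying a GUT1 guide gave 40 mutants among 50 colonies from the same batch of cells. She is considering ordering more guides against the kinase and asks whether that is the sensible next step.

An edit requires both functional nuclease in the nucleus and an effective guide at the target. When MAD7 has an unsuitable pairing of coding sequence and localization signal, typically human codons with SV40, the first requirement fails and editing is poor everywhere. Her backbone, however, edited 40/50 = 80% of colonies at GUT1, so its pairing works. What differs between the two transformations is the guide and its site. She should leave the nuclease cassette alone, order several new kinase guides, and sequence colonies from each, as planned.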